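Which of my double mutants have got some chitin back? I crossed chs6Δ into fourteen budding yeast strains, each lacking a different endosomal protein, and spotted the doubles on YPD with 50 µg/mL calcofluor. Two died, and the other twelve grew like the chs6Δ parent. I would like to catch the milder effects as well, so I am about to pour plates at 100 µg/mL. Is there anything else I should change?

Best answer: Change the medium and stay near 50 µg/mL. Use synthetic complete agar with 70 mM potassium phosphate, pH 7.0, since the dye precipitates without buffer. Cells reportedly make more chitin on this medium, so partial suppressors that look resistant on YPD can become visible. YPD at 100 µg/mL can inhibit trafficking mutants that have gained no chitin at all. Respot everything beside chs6Δ, with matching dye-free plates, and keep strains showing reproducible, dye-dependent inhibition. The evidence is thin, so pilot chs6Δ apl6Δ as a weak positive and confirm candidates by measuring chitin.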